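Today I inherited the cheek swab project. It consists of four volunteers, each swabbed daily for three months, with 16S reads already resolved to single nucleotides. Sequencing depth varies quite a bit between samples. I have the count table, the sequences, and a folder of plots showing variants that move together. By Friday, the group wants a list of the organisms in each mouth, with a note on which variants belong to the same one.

These reads come from gene copies, and one cell can contribute several slightly different ones. Two variants may therefore move together because they share a chromosome, or because their owners share a habitat or need each other. Sorting the plots into flat and drifting ratios won't tell me which. Separate species can track within counting noise, and real copies can drift when strains carry them in different proportions.

I'll begin by shortlisting strongly correlated pairs within each volunteer. I'll examine counts and proportions, since uneven depth and normalization can each manufacture correlation. Next I'll classify the sequences against a curated oral reference and calculate the identity within each pair.

The genome search deserves most of my time. I'll download whole genomes for both assigned taxa and their close relatives, run local BLAST, and record the best full-length match for each variant in every genome. One representative 16S sequence per species would conceal divergent copies.

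Where both variants match exactly at separate loci in one genome and covary tightly, I'll merge them, noting possible multiple strains if the ratio drifts.

Where each matches a different taxon closely and the other's genomes poorly, I'll keep both, even with a perfectly flat plot. My yardstick for a poor match is the spread among copies inside those genomes, usually about 1% or less. I'll describe these pairs as possibly interacting or sharing a habitat, since correlation cannot say which.

Close variants that no genome holds together stay unresolved, with totals given both ways. Drafts often collapse rRNA copies, and our volunteers' strains may never have been sequenced.

Finally, I'll test each merge by comparing read ratio with copy ratio and looking for swabs where one variant thrives alone. Oral genome coverage is good, but this procedure's error rate is unknown, and a reference can't prove what our volunteers carry. For any critical pair, I'll request sequencing of their own isolates.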